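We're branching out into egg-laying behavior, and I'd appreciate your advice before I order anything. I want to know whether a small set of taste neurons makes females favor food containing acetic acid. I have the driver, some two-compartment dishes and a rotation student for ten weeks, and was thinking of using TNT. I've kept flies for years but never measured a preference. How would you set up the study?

TNT is a good first choice, paired with a two-choice egg count. Order active and inactive UAS-TNT, plus UAS-Kir2.1 as a backup.

1. In weeks one to three, expand stocks and pilot with wild type. Fill both compartments with the same soft food or 1% agarose with sucrose, adding 1, 3 or 5% acetic acid to one side once cooled and equal water to the other. Choose the lowest dose giving clear preference, and check side bias with plain dishes.
2. By week three, cross the driver to both toxins, and each parent to your background strain, at 25°C. Repeat weekly.
3. Keep females with males and yeast paste until four to six days old so they lay well. Give ten females per fresh dish four to six hours in darkness, without anesthesia, alternating the acid side.
4. In weeks six to nine, collect about 20 dishes per genotype across several days. Photograph and count blind, calculating acid eggs minus plain eggs over the total. Set a minimum beforehand, such as 20 eggs, and treat each dish as one replicate.

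Silenced females should differ from every control. Take normal preference from the parental controls, since expressing inactive TNT can sometimes weaken a response itself. Report total eggs too, since poor laying makes the index noisy, and extend overnight if counts are low. Score eggs rather than where flies sit, because females can avoid acid while preferring to lay on it.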